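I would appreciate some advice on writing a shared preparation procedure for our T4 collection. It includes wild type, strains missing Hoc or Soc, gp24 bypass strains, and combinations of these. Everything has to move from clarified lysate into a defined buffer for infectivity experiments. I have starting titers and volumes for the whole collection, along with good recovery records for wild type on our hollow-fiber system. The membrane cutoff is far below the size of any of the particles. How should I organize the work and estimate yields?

Organize it by genotype, and estimate yields separately. The cutoff tells you which particles stay behind the membrane, but says nothing about their survival. Although Hoc usually contributes little to stability, strains missing both Hoc and gp24 can lose infectivity in a hollow-fiber circuit. Your wild-type records cannot predict their yield.

First, mark every strain with that combination as flow-sensitive, whatever its heat tolerance or appearance.

Second, assign those strains to size exclusion. Use Sepharose 4B in the final buffer under gravity or low pressure, and keep the void-volume peak. Large samples will need multiple runs.

Third, work out the titer each experiment requires. The diluted eluate often suffices for plaque or adsorption assays. Where it does not, begin with a richer lysate, or test precipitation or gentle centrifugal concentration on a spare portion, since neither is known to be safe.

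Fourth, qualify each candidate for filtration with a small run next to wild type, holding most of the stock back. Reproduce the production pressure, flow and pump passes, and keep a time-matched, unpumped sample in final buffer.

Fifth, perform same-day replicate titers on that control, the input, the exchanged sample, the concentrate and the permeate. Recovery at each stage is output titer times output volume, divided by input titer times input volume. Always use these totals, because shrinking the volume can raise the titer while most phage die.

Sixth, account for what is missing. Check the permeate for leakage, a rinse for holdup, and the control for buffer or temperature effects. Suspect mechanical damage if the mutant still has an unexplained deficit.

Finally, scale up only after repeated adequate recoveries. Store bypass strains cool at roughly neutral pH, and titer again before use.

Support for this precaution is limited, and other capsid changes may contribute, so write only locally measured yields into the procedure.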